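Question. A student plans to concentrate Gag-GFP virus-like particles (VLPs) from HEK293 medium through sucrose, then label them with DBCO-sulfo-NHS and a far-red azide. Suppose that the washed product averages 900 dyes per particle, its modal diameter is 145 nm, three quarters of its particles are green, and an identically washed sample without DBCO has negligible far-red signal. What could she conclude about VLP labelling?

Model answer. Leftover free dye is the obvious worry, but the dark sample without DBCO disposes of it.

The subtler issue is that one signal has been averaged over a mixed population. When several sources feed a measurement, attributing it to one exaggerates that source. In sodium channel recordings, for example, taking the largest current during a voltage step can report a brief "resurgent" current where none exists, because a slower current flows in the same interval.

Here the second source is the non-green quarter, the extracellular vesicles that sediment with VLPs. Omitting DBCO abolishes their labelling too, so the control cannot expose them. At 3,600 dyes each they would explain the entire result, and this is realistic. Despite budding from the same cells, vesicles can be so much more reactive that only about 5% of VLPs are visibly labelled.

She can conclude only that the preparation is labelled. To go further, she should label vesicles from mock-transfected cultures of the same history, matching vesicle concentration and reaction conditions. With E dyes per vesicle, the estimate per VLP is (900 − 0.25E)/0.75, assuming that mock vesicles resemble co-produced ones. She should then image both colours and report the proportion of green particles with a dye peak within about 200 nm.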